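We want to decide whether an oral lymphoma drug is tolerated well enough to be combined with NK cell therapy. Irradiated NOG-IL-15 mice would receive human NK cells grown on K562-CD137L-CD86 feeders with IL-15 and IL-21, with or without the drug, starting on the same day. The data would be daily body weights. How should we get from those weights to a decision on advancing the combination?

Start with each mouse's percentage loss on day t, where W(0) is its weight just before transfer:

L(t) = 100 × [W(0) − W(t)] / W(0).

Let B be the contribution of irradiation and handling, C that of the cells, and D the extra loss from adding the drug, including any interaction. The group means are then as follows.

L(vehicle) = B

L(cells) = B + C

L(combination) = B + C + D

Subtracting the second from the third appears to give D however large C is. However, cells kept in cytokines until harvest cause weight loss at 24–48 hours, which irradiation worsens and some donors make drastic. Humane endpoints apply to the total loss. A large C can therefore remove the worst affected mice from both cell groups, biasing the subtraction and making an acceptable drug look unusable.

It follows that C must be removed before injection. Washing the cells and resting them without cytokines does this, while preserving the persistence and antibody-dependent antitumor activity needed for later efficacy work. This gives the procedure.

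1. Expand for about fourteen days, washing the cells into cytokine-free medium for the final 2–4 days. This step matters most.
2. Keep B small by giving all groups 0.9 Gy four days before transfer, since 1.5 Gy is poorly tolerated.
3. Record W(0), give ten million cells in one intravenous injection or give vehicle, and start the drug or its matching oral vehicle.
4. Weigh daily for at least three days and throughout dosing, applying approved endpoints.
5. Calculate C = L(cells) − L(vehicle), because resting is not known to protect with every donor.
6. Calculate D = L(combination) − L(cells).

If vehicle and cell-only mice lose similar appreciable amounts, revisit irradiation and handling. If C remains substantial, try a longer rest or a different donor before judging the drug. If both control groups hold their weight, attribute D to adding the drug, and advance the combination if its loss stays within your preset limit.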